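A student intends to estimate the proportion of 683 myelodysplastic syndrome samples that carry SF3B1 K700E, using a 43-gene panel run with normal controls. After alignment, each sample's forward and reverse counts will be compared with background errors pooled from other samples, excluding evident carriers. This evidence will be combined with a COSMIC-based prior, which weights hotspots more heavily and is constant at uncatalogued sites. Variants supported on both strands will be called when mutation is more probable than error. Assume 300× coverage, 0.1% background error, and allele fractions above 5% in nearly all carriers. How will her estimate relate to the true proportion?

I'll start by comparing the read counts. At 300× coverage, 0.1% error gives about 0.3 erroneous reads per sample, even if every error produces the K700E base. A carrier at 5% gives about 15 mutant reads, fifty times as many.

My main question is whether the hotspot prior could promote that noise into calls. Roughly 2% of non-carriers would have an error on each strand, so the strand rule alone is insufficient. But two mutant reads are far more likely under error than under a 5% clone. Even allowing for smaller clones and a generous prior of 10–20%, I would need about four or five reads before mutation became more probable. Error produces four or more in roughly three samples per 10,000, or about 0.2 samples in this cohort. Shifting the estimate by one percentage point takes seven false calls, so the prior has too little influence to matter.

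I also wonder about missed carriers. With 15 reads expected, fewer than five appear about 0.1% of the time, and an empty strand is similarly rare with balanced coverage. Larger clones are safer still. Excluding evident carriers from the background pool keeps their reads from raising the threshold, and very few carriers fall below 5%.

I therefore expect her estimate to match the true proportion closely, probably within a few samples and well within one percentage point. The prior only decides borderline cases, and these data should contain very few.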